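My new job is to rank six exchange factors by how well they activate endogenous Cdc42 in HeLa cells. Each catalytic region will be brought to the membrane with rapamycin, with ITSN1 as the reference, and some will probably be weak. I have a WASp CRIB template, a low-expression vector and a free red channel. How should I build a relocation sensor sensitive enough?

My instinct is to string two domains together. But that means tightening the grip of something that must stay loose until the stimulus. Extra copies don't choose what they hold better, and a negligible attraction to the destination could become enough to park the probe there.

WASp interacts with phosphoinositides, so there is a candidate attraction. A partly parked sensor would probably have less room to respond, and I could score my weaker factors as inactive.

In fact, two WASp CRIBs placed back to back do line the resting HeLa membrane, even from a weak promoter. The lipid explanation is only plausible, but the rim is reason enough to skip that layout.

I'll clone dimericTomato with one CRIB, a sandwich with the fluorescent protein in the middle, and a plain single-domain reference. The first two only partly prevent the rim, so all three get imaged at rest beside free fluorescent protein. Then I'll recruit ITSN1 for five minutes, expecting cytosolic losses near 30%, 20% and 15%, respectively. If its baseline is acceptable, the dimer goes into the six-factor comparison.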